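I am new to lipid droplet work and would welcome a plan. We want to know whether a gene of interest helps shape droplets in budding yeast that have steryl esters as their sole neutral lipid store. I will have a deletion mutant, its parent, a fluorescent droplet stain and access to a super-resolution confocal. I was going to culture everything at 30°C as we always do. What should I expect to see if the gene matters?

A droplet size distribution comes from whichever droplets the cells make and your microscope resolves. In your kind of yeast they can be few and small at 30°C, leaving little room to see a change. Even deleting seipin can have only a mild effect, so a gene that matters might look unimportant.

Add a sei1Δ control and grow all three strains from OD 0.1 for 24 hours at both 30°C and 37°C, in inositol-free synthetic medium with 20 g/L glucose. Check viability, stain, and compare full size distributions, as averages can hide opposite changes.

At 37°C you can expect more droplets, with tiny and supersized ones in the control. That behaviour is known for Sei1 and Ldb16 mutants in BY-derived strains, and your gene or background may differ. Increased steryl ester is probably part of the reason, but warming also changes membrane lipids.

Keep 30°C if the control is clearly abnormal there, and adopt 37°C if it is clear only there. Call your mutant negative only when that control plainly shows its defect.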